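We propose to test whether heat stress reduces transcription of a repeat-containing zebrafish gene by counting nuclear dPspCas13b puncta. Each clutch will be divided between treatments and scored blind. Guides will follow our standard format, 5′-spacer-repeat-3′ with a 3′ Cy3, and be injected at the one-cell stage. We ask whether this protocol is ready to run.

Review. Variation between clutches is the usual objection, but splitting each clutch answers it.

However, the plan attaches a sizeable group where a partner must bind, which can disable a molecule that otherwise looks normal. A large tag on the adenosine A2A receptor's inner tail, for instance, blunts signalling, probably by impeding its G protein.

Here the dye borders the repeat that dPspCas13b recognises. This can eliminate labelling, probably through impaired folding or recognition. Both groups would then score near zero, concealing any effect of heat.

Please revise before starting. Place Cy3 on the free 5′ spacer end, confine any stabilising chemistry to that end, and specify a native repeat. Pilot the guide in unstressed embryos against unmodified and non-targeting controls, confirming protein-channel puncta by single-molecule FISH.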